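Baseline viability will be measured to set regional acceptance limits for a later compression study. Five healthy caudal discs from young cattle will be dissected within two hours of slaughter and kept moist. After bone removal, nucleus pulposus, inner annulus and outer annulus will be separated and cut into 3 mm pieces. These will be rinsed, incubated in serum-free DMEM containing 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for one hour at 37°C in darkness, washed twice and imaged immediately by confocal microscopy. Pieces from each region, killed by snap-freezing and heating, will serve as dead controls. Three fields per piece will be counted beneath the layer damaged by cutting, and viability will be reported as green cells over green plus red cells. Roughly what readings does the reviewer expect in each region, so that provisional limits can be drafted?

Healthy discs from young animals should contain mostly living cells, probably 80 to 95 percent in every region. Two hours is unlikely to change that, since disc cells rely largely on glycolysis and the tissue is kept moist. An hour without serum is also harmless, and immediate imaging leaves little time for calcein to leak away. The limits, however, will rest on the cells that stain and can be seen.

Will living cells beneath the cut surface turn green equally well in all three regions? Calcein AM is a bulky, hydrophobic molecule that must cross the matrix and accumulate as its fluorescent product. The highly hydrated nucleus should allow this within an hour at confocal depths. The annulus becomes drier and more tightly packed with collagen toward its edge, which can slow dye entry and scatters more light. Its elongated cells can also be severed some distance from their nuclei. In the outer annulus, the undamaged tissue may therefore begin about where the green signal fades.

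That would matter little if both colours faded together. But ethidium concentrates in compact, bright nuclei, whereas weak calcein in a thin cell is easily missed. A field with 90 living and 10 dead cells reads 64 percent if only a fifth of the living cells show. The killed controls cannot expose this, because they are supposed to lack green. A limit drawn from such a baseline could later pass badly injured tissue as normal.

The reviewer therefore expects roughly 80 to 90 percent in the nucleus, 60 to 80 in the inner annulus and 40 to 70 in the outer annulus, where some deep fields may show almost no green. The ordering is more certain than the numbers, and the shortfall would mainly reflect measurement. A provisional nucleus limit near 75 percent is reasonable. The annulus limits should wait until a Hoechst counterstain shows how many nuclei in the counted fields belong to cells carrying neither colour.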